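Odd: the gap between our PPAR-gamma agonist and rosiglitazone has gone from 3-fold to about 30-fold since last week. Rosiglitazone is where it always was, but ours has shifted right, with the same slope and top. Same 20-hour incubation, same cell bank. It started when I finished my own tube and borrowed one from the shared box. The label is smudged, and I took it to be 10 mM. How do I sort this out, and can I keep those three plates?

My bet is that the borrowed tube is 1 mM. That would give exactly this tenfold shift with the same slope and top, and the steady rosiglitazone says the assay is fine. The alternatives are a stock that has precipitated or degraded through repeated thawing and water uptake, or a tube containing a weaker analogue.

Set the tube aside, photograph the label, and ask whoever made it to check their notebook. Look for crystals too, and if you see any, warm it briefly to 37 °C and sonicate. Then make a fresh 10 mM stock from powder and run both stocks alongside rosiglitazone on one plate, using ten threefold dilutions in triplicate with matched DMSO. If the fresh stock restores the threefold gap and the borrowed one stays at thirtyfold, the tube is responsible. If both are weak, check your dilution arithmetic and any change of serum lot or plasticware, since binding can affect one compound much more than another.

That plate won't tell you why the tube is weak, so also compare the stocks by HPLC with UV detection, ideally with a mass check. The same clean peak at a tenth of the area means about 1 mM, extra peaks suggest degradation, and a different mass points to another compound. If it absorbs clear of DMSO, a UV spectrum is a quick concentration check, though it can miss degradation.

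Keep the three plates' data. The rosiglitazone curves and anything else not dosed from that tube are valid, but flag your agonist's EC50 values for now. If records or analysis establish the identity and concentration, recalculate the doses, refit and document the correction. Don't rescale just because tenfold gives the expected answer, as that would be circular. If the stock is degraded, precipitated or unverifiable, repeat those curves, counting the comparison plate as your first repeat. Freeze the new stock in single-use aliquots with solvent-resistant labels.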